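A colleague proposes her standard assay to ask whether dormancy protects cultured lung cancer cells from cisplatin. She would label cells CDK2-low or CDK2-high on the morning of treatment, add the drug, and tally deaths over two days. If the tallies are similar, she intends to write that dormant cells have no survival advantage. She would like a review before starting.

Similar tallies would not justify that sentence. In nontransformed human epithelial cultures, stress rapidly makes a fifth to most of the cycling cells quiescent. For her cancer cells, she should assume that labels can shift too, and regard protection as an open question.

She should revise the assay to image CDK2 activity every 12 minutes through treatment, then plot separate survival curves for lineages that start low, become low and keep cycling. As a cross-check, she should include p21-knockout and parental cells, each given cisplatin or vehicle.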